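Filtering receptor models is meant to find the best pocket for computational drug screening. Keeping only models that hold a ligand in its known crystal pose can lose the winner, possibly because a pocket shaped around an odd pose suits other compounds better.

Antibody testing has a similar blind spot. Demanding 50% inhibition of HIV scores an antibody that levels off at 35% as inactive against that strain. In each, a real case fails to resemble the standard example.

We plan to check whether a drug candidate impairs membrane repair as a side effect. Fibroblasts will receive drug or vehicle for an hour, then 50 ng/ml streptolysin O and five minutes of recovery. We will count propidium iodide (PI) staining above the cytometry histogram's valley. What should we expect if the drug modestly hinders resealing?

There may be no apparent difference. The valley is the standard to be met, and faintly stained cells, like odd poses and partial inhibition, fall short. They count as repaired, wrongly clearing the drug. Unlike those filters, this assay may also lose the signal itself as slow cells catch up. Findings vary between laboratories, so check both possibilities.

1. Run 50–300 ng/ml toxin, with calcium-free controls for equal wounding.
2. Allow one to two minutes at 37 °C, alongside five minutes. Chill before adding PI.
3. Fix the gate just above each treatment's no-toxin peak.
4. Compare at every dose, recording intermediate cells and any rightward movement of the dim peak.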